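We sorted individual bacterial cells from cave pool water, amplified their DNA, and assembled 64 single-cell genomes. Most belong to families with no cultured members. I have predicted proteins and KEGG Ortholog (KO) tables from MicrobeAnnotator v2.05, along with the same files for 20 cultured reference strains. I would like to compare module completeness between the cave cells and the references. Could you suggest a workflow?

Most people would start by keeping the KOfam calls and perhaps adding an e-value filter. Neither is enough. KOfam profiles made from very few sequences carry no bit score threshold, and your version takes any match to them, even at an e-value above 1. An e-value filter discards the worst matches but can retain superfamily relatives with different functions. This applies to single cells just as it does to isolates.

Treat both groups identically, giving the first two steps priority.

1. Open the ko_list metadata from the KOfam release you ran, and extract the KOs whose threshold is not a number.

2. Drop these from all 84 tables, whatever source is shown.

3. If you need one, search its profile against the sequences it was built from. The lowest bit score becomes the minimum for readmitting your hits. Anvi'o provides this through its stray-KO option. Expect very few to return. Without rescoring, report dependent modules as unassessed.

4. Retain hits to other profiles when they reach the threshold.

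5. Obtain unfiltered search output, repeating the search if needed. For each protein still unannotated, take all hits with an e-value no greater than 1e-5 and at least half the threshold score. Assign a KO only when they all agree. If you use anvi'o, set the fraction to 0.5 yourself. This typically adds a tenth or so more annotated genes, and it matters most for unfamiliar families like yours.

6. Recompute completeness, giving each protein its accepted hit with the lowest e-value.

Compare the scores before and after each change, and trace any short module that is surprisingly complete across unrelated families. The relaxed cutoffs have only computational support and may not be optimal, so inspect alignments, domains, and neighboring genes for decisive calls. Single-cell assemblies are also often partial, so a missing step may simply be unsequenced.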